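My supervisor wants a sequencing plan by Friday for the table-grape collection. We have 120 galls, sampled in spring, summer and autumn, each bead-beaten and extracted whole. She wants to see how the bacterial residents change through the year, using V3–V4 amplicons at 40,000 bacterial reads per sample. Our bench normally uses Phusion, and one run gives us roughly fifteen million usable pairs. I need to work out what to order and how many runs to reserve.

The obvious choice is 341F/785R with our usual enzyme, but those primers also copy host organelles, and chloroplast could take four-fifths of my reads or more. A single mismatch at the reverse primer's 3′ tip can nearly eliminate it without blockers.

The catch is proofreading. I expect Phusion to clip off that base and copy chloroplast anyway. My first order must therefore include a phosphorothioate bond between the last two bases, unless I move to non-proofreading Taq. That reasoning rests on other primers and templates, and labs do not all agree, so I must verify it here.

First, I will line up the primers with grape chloroplast and mitochondrial small-subunit genes and pick a terminal base conserved among bacteria but different in chloroplast. Mitochondria will carry on amplifying if they match.

Second, I will query a reference database, tolerating no mismatches in the final five positions. I anticipate losing almost all Cyanobacteria and some coverage of Chloroflexi, Planctomycetes and Synergistetes. If she needs those, we need a different approach.

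Third, I will adapt the NEBNext starting conditions to Phusion. They call for one PCR with adapter-bearing primers, using 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, followed by gel purification.

Fourth, I will sequence two extracts per season with standard and protected primers, separating bacterial, chloroplast and mitochondrial counts and confirming the organelles against host references. Lingering chloroplast sends me back to the mismatch, protection and polymerase. Only its near disappearance lets me provisionally assume 30–90% bacterial reads, with most of what remains being mitochondrial.

Finally, samples per run equal usable pairs × lowest pilot bacterial fraction / (depth × pooling margin). A fraction of 0.3 gives 15,000,000 × 0.3 / (40,000 × 1.5) = 75, so I will pencil in two runs. Bacteria-poor galls may do worse, in which case I will consider a mitochondrial blocker.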